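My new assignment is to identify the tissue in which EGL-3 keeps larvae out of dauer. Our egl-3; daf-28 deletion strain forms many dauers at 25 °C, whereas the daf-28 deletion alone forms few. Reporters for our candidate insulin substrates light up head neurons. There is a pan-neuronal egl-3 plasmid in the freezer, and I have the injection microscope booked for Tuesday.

That plasmid alone cannot settle this. A convertase can sometimes rescue from tissue with no detectable substrate, perhaps by secretion, so intestine might do as well as neurons or better. I must test that, since the dauer evidence is thin and other phenotypes are rescued only from particular neurons. I will build intestinal and muscle lines too, compare expression, and score each against non-transgenic siblings. Most importantly, I will remove endogenous egl-3 separately from neurons and intestine in daf-28 mutants. A rise in dauers will show where it is normally needed.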